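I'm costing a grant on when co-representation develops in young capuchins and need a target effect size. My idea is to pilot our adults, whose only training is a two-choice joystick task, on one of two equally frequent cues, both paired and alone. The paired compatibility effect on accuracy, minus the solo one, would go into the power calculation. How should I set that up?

Check solo withholding and absolute accuracy before calculating power, since results differ between labs. Expect your adults to answer nearly every cue, as capuchins with only two-choice training do. That pins accuracy at 50% and the solo effect at zero, so your target would count the entire paired effect as social. After go/no-go training, capuchins show an effect alone too.

Train constant responders with central cues, rewarding correct waits as well as correct moves, while lengthening the response window from 1 s to 5 s. Then repeat both conditions, and take your target from animals that withhold selectively.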